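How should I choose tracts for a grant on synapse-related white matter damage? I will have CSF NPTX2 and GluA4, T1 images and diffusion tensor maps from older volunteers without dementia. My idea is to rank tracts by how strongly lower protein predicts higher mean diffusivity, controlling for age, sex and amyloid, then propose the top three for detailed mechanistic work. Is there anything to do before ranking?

Check how much each slope depends on ventricular size. These associations weaken and mostly lose significance after ventricular adjustment, although GluA4's medial temporal and cerebellar peduncle associations persist. Your covariates won't reveal that. Regress ventricular volume on intracranial volume, then refit every tract with the standardized residual added, keeping the same volunteers. Adjustment might remove artifact or real degeneration, so don't dismiss tracts that fade as false. Show both sets of coefficients and intervals in the grant, and describe those that shrink to include zero as inseparable from ventricular enlargement.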